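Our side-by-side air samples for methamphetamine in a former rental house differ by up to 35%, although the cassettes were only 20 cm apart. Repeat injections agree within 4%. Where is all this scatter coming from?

Most of it probably arises during collection. Repeat injections only test the instrument, while paired cassettes also include differences in air, flow and extraction. If 35% is your worst pair and most agree within about 20%, that is unremarkable for low-level field sampling.

I would consider these causes, in order:

1. The cassettes may be catching different amounts of dust. A few contaminated particles from carpet or paint can dominate a small sample, even at 20 cm. Sample longer, face the inlets the same way, and keep them away from walls, vents and foot traffic.

2. The air volumes may be wrong. Check each flow before and after with the cassette in line, aiming for agreement within 5%. Leak-test the cassettes too, since air bypassing the filter won't show in a flow check.

3. Retention may vary. Methamphetamine free base is volatile and can pass through or evaporate from plain filters. Use sulfuric acid-treated glass fibre, with a backup filter to check for breakthrough.

4. Recovery may be uneven. Rinse the cassette walls into the extract, add deuterated methamphetamine to the filter before extraction, and acidify before any evaporation.

Start by plotting each pair's percentage difference against the mass collected. Scatter that grows near the quantitation limit suggests too little sample or background contamination, so check your field blanks. If one pump always reads low, suspect that sampling train.

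Then extract six filters spiked at a typical sample loading. If their relative standard deviation exceeds about 10%, fix the preparation first. If they agree, run four to six cassettes together for several rounds, swapping pumps and positions independently to see whether the difference follows either. Wear fresh gloves for each cassette, because the house's surfaces can carry far more drug than your filters.

If the scatter stays random, report the mean and range of replicates, and collect more wherever a result is close to your decision level.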